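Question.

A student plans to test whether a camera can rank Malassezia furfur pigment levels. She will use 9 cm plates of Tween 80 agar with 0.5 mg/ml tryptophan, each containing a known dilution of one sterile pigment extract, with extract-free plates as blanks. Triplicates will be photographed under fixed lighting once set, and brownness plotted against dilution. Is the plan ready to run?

Model answer. Colour is being scored on a nutritionally sparse base, which can be misleading because poorly supplied cells make less than they could. Erwinia bacteria, for instance, fail to drive fly larvae off food resting on plain agar, probably for want of nutrients to produce their cue. At this tryptophan concentration, Tween 80 agar can similarly make a capable M. furfur strain appear weak.

That error requires living cells to make the pigment on the plate. Here the extract is sterile and the pigment already made, so the amount in each plate is set by pipetting. No nutrient shortage can lower it.

The plan is ready. She should pour the Tween 80 plates, photograph them, subtract the blanks and plot the calibration as intended.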